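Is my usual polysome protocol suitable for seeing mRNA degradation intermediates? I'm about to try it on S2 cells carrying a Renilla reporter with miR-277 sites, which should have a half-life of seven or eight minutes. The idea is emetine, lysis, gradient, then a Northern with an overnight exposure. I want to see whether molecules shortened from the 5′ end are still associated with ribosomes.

Add one step, or you may miss them. For an unstable microRNA reporter in S2 cells, fragments that are faint with emetine alone stand out when a short transcription block comes first.

Treat with actinomycin D (5 µg/mL) for ten minutes, which is near one half-life. Add emetine (100 µg/mL), wait ten more and lyse. Use separate probes for the start and end of the Renilla coding region, because your intermediates will hybridize only to the latter. Include a construct with disrupted miR-277 sites, which should produce far fewer.

Why it helps is less certain than the effect itself. Probably, with no fresh full-length RNA arriving, fragments make up more of what remains. Many could also build up against frozen ribosomes during the emetine incubation, though their weakness with emetine alone suggests that isn't everything.

Neither explanation changes the starting protocol. You can run a parallel sample given emetine only at rapid, cold lysis. If the fragments need the incubation, call them emetine-dependent, since the drug might either generate or preserve them. Put the actinomycin D in first.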